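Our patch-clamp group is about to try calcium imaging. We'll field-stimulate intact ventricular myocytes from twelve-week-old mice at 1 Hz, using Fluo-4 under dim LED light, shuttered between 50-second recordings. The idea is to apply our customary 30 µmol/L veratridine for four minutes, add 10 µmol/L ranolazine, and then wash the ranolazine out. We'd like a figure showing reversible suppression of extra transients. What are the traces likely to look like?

Newcomers are usually warned about light damage, but dim, shuttered illumination already keeps that risk low.

What matters more is that you're keeping a familiar dose while removing the apparatus that limited its consequences. When an instrument continually corrects a disturbance, you can impose a big one and measure it at leisure. Without that correction, even a trickle can build until the system gives way.

On your patch rig, the amplifier ends each depolarization and the pipette buffers internal sodium. Field electrodes do neither. Modified channels can keep the cell depolarized for longer and bring in sodium on every beat, shifting sodium/calcium exchange toward calcium retention. This is probably why intact cells are so sensitive. At 30 µmol/L, expect calcium to rise and stay high as the cells hypercontract. Ranolazine won't reverse that, and you might wrongly blame the blocker or your isolation.

For the figure you want, try about 20 nmol/L veratridine, which is 1,500 times less. It may sound inactive to an electrophysiologist, but it can trigger transients between stimuli within minutes. That number comes from limited work in male mouse cells, so tune it on your own rig. Image at 20 Hz or faster, log the stimuli, and count unpaced peaks in unaveraged traces. Back off if cells move toward hypercontracture, and nudge the dose up if they stay regular. When events persist for the length of your protocol, add ranolazine for more than two minutes. The count should drop, and then climb again in veratridine alone.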